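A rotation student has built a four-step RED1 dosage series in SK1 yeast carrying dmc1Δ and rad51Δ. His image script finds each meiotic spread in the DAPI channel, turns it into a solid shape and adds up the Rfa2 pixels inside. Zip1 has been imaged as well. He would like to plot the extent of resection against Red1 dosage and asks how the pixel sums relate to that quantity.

Measure chromosomal Rfa2 apart from clumps, add rad50S controls at every dosage, and take tract length from a hotspot Southern blot. The reasons follow from what the pixels contain.

A solid outline of area A collects background b per pixel, chromosomal signal S, and signal K from large RPA clumps in DAPI-poor holes:

Total = Ab + S + K.

Subtracting Ab leaves K untouched. Because clumps grow more frequent as Red1 drops, K should distort the dosage curve. Because they appear in rad50S, where breaks remain unresected, K cannot be read as resection.

The term must therefore be excluded by location. Choose large-area and low-DAPI thresholds on rad50S images and apply them blind to Zip1-positive prophase nuclei, including those with clumps. For the remaining chromatin, of area a:

S = retained intensity − ab.

Report the fraction of nuclei with clumps and their signal share, K/(Total − Ab), which has no established value.

The masking is reasoned but unvalidated, so require near-baseline S in rad50S and a trend that survives threshold changes. Finally, S depends on break number as well as length, so measure breaks separately.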